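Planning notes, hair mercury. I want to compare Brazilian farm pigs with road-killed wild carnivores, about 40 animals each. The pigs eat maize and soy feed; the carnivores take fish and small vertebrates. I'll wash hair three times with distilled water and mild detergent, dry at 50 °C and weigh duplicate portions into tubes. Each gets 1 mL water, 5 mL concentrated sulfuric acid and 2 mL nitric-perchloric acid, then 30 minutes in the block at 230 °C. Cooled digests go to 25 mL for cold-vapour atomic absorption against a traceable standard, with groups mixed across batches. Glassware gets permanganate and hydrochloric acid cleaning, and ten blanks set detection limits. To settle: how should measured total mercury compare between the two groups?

Diet sets a strong expectation. Methylmercury accumulates through food chains, especially aquatic ones, and binds to keratin as hair grows. Maize and soy carry very little. As rough estimates, pig hair should contain around 0.1 µg/g or less, and carnivore hair several tenths to several µg/g.

If the comparison came out wrong despite clean blanks and good calibration, the likeliest unseen step would be digestion. Blanks cannot reveal mercury lost from a sample, an undigested standard cannot reveal incomplete release, and duplicates can share either error. Heating to 230 °C sounds risky for a volatile element, but nitric and perchloric acids keep mercury oxidised as Hg(II), which is well retained in sulfuric acid. The mixture also destroys keratin and methylmercury efficiently in small hair portions. Serious loss would require charring or boiling dry, both unlikely with this acid excess and long-necked tubes. To erase a tenfold difference, carnivore digests would have to lose about 90% of their mercury while pig digests lost none. Plausible losses are nearer a few percent and would affect both groups, which share batches. A digested hair reference material would confirm recovery.

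Surface contamination is also invisible to reagent blanks, and road-killed animals may carry dust or blood. Washing should remove most of it, and ordinary soil contains too little mercury for the residue to produce µg/g levels in hair. Neither washing nor drying at 50 °C should remove appreciable keratin-bound mercury.

Measured total mercury should therefore be clearly higher in the carnivores, plausibly by tenfold or more, with a wide spread and the highest values in the heaviest fish eaters. Pigs should cluster low, and some may fall below the detection limit, which would limit the precision of the ratio without obscuring its direction. The method is suitable as planned.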